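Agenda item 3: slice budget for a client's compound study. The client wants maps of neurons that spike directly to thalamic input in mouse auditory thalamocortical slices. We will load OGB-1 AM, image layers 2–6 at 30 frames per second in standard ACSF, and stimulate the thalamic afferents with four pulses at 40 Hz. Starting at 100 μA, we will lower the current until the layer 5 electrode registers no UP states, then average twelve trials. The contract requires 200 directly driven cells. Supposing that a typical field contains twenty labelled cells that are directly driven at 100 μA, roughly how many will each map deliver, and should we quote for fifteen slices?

Your budget works if most of the twenty cells keep firing after you turn the current down, since fifteen slices need only about fourteen each. Lowering the stimulus isolates direct responses well when those responses have a lower threshold than the network does. That holds for synaptic potentials recorded with an electrode, which remain measurable with only a few afferents active. Somatic OGB-1 signals, however, require spikes.

So you need a range of currents in which many cortical cells spike without starting an UP state, and I doubt this preparation offers much of one. Individual thalamic inputs are modest, and several must converge to fire a cell. The directly driven excitatory cells are also the very ones that ignite the recurrent network, and a 40 Hz train gives their output time to summate. You will therefore abolish UP states largely by silencing the cells you want to count. The survivors should be the few most strongly innervated neurons, some of them fast-spiking interneurons with small calcium signals.

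The imaging is less troubling. Thirty frames per second samples OGB-1 transients adequately, and twelve trials help reveal reliable responses, although averaging cannot recover cells that remain below threshold. Incomplete loading is already included in your twenty. Returning to 100 μA would not rescue the count, because 33 ms frames cannot reliably separate direct spikes from network spikes beginning during the same train.

If about a tenth of the cells survive the reduction, fifteen slices will give you around thirty. Even a quarter would give only seventy-five.

Expect roughly two directly driven cells per map, with some maps empty, and do not quote for fifteen slices. At one map per slice, price the 200 cells at about one hundred slices. I am fairly confident that fifteen would fall well short, but the yield is an estimate that could be wrong twofold or more.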